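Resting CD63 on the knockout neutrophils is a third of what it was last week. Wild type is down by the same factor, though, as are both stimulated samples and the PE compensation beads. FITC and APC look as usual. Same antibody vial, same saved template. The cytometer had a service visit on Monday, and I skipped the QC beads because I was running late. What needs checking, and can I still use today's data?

The service most likely changed PE detection, since the beads fell along with the cells. Run the QC beads now, compare PE voltage or gain in both weeks' file metadata, and check the PE filter. If PE uses a separate yellow-green laser, ask the engineer about its power, alignment and delay. If everything matches, stain beads with another vial to check for antibody deterioration.

Today's knockout versus wild type comparison and fold increases should be usable, provided resting cells remain clearly above background. Recalculate compensation with today's controls and subtract background before taking ratios. Don't pool raw intensities across weeks or simply multiply by three.

If resting signals are lost in the background, or the bead peaks are unusually broad, reacquire after the fix. Keep any leftover fixed cells cold and dark for that.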